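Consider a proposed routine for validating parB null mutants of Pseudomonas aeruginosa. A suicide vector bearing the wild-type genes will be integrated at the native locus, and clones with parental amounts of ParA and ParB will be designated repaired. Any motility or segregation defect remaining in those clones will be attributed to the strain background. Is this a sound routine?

A single crossover inserts the entire vector and duplicates the shared sequence, leaving the mutant allele in the chromosome alongside the wild-type copy. A blot of the resulting strain reports protein averaged over many cells. Neither step establishes normal function, so the routine is unsound.

Such a parB integrant can show normal-looking protein levels while swimming, swarming and segregation stay defective. The observation comes from one construct, was not quantified and remains unexplained. Completing the exchange corrects the defects.

A better routine uses a sacB vector and measures each phenotype directly. Where the added copy restores a trait against an empty-vector control, accept the complementation. Where it does not, select the second crossover on sucrose and establish by PCR and sequencing that only the wild-type locus remains. Then compare motility and anucleate frequency in wild type, mutant, integrant and revertant, holding medium and growth phase constant. Count at least 1,000 mutant cells and about 5,000 revertant cells. Investigate the strain background only for defects that survive in the verified revertant.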